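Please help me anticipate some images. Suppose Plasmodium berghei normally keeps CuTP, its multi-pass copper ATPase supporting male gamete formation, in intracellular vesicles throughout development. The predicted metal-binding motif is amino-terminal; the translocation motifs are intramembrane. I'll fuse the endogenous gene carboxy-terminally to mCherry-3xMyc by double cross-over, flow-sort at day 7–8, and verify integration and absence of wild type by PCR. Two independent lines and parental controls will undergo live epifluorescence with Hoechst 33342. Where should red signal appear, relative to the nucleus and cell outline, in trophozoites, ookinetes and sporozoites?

The main thing that could change your images is the tag itself. Adding roughly 30 kDa to a multi-pass pump could impair folding or mask a sorting signal, leaving it in the endoplasmic reticulum as a perinuclear ring or network. That would have to affect much of the protein to change the pattern, and nothing here makes it likely. The carboxy terminus of a copper ATPase should face the cytosol, your fusion leaves the metal-binding and translocation motifs intact, and the native promoter makes overexpression unlikely. Since the fusion will be the only copy, normal exflagellation would also support retained function, and you can check that while setting up ookinete cultures.

A dim transporter signal could also be confused with background, particularly around haemozoin or mosquito debris. Parental parasites imaged at identical settings should let you distinguish these.

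I would expect discrete red puncta or small patches in the parasite cytoplasm, inside the cell outline and distinct from the Hoechst-stained nucleus, in both lines. In trophozoites, they should lie within the parasite, leaving the surrounding red cell dark. In ookinetes and sporozoites, look for one or more foci along the elongated body, beside the nucleus or towards either end. You should not see a continuous surface rim, nuclear filling or a uniform cytoplasmic glow. The number and exact positions of the foci cannot be predicted, and because epifluorescence collects out-of-focus light, some may merge or appear to touch the nucleus or cell edge, especially in the narrow sporozoite.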